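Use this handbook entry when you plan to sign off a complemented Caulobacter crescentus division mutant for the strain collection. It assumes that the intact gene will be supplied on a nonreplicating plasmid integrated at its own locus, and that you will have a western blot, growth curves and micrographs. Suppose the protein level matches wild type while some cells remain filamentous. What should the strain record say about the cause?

1. Restore the native locus before recording a secondary mutation. Integrate the wild-type region on a sacB vector, select the second crossover on sucrose, and verify by PCR and sequencing, because either allele can remain. In Pseudomonas aeruginosa parB mutants, restoration corrects segregation and motility defects that can persist in an integrant with normal-looking protein levels. That persistence rests on one unquantified observation, so in Caulobacter it is a possibility to test.
2. Compare wild type, mutant, integrant and revertant in the same medium and growth phase, so that culture differences do not pass for genetic ones.
3. Score growth and cell length separately from the blot, because a normal amount of protein does not prove function.
4. Put the construct into both wild type and mutant, and compare a few independent clones with their parents. Redesign it if it harms the wild type, since you need working complementation to exclude polarity.
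5. If the revertant is normal, record a defect at the locus with incomplete complementation. If it remains filamentous, flag the line for a secondary-mutation search.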